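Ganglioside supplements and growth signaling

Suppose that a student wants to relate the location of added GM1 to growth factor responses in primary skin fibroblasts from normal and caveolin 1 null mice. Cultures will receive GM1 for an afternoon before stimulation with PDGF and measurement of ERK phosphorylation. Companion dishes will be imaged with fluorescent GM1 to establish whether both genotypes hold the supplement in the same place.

A quick image could wrongly suggest that the supplement is distributed alike at the time of stimulation. In some immortalized mouse embryonic fibroblasts, the genotypes match after 15 minutes of uptake. After hours, however, wild-type cells collect glycosphingolipid near the nucleus, while caveolin 1 knockouts accumulate it in late endosomes or lysosomes. Laboratories have obtained conflicting results, and whether primary skin cells behave this way must be tested directly.

Incubate both genotypes with 5 µM albumin-complexed BODIPY-GM1 for 3 hours at 37 °C. Wash, chase for 1 hour at 37 °C, and image live with 20 nM LysoTracker Deep Red. Prepare ice-bound and 15-minute samples to detect grossly unequal labeling. Working blind to genotype, divide the BODIPY signal overlapping LysoTracker by each cell's total BODIPY signal.

Greater overlap in null cells after the long incubation alone supports a late difference in lipid handling, although it does not show that this alters signaling. The student should run this pilot first, then give the signaling dishes the same loading and chase, so that images and ERK measurements describe the same moment.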